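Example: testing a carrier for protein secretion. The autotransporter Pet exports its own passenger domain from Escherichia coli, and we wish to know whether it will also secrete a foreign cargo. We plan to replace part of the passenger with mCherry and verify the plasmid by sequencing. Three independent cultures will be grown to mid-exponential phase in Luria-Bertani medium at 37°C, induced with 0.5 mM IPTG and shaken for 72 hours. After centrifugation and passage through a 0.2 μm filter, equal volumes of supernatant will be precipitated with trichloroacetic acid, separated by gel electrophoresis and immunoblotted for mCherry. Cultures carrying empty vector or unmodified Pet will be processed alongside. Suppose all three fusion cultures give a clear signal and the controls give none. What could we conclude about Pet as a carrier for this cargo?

Let's follow the mCherry. It is made in the cytoplasm, crosses the inner membrane through Sec and reaches the periplasm. From there we hope Pet carries it across the outer membrane and releases it by cleavage. But it could also stay in the cytoplasm, fold and stall in the periplasm, or be clipped off its carrier by proteases. Each of those leaves a pool of mCherry in the cells.

Now we shake for 72 hours. Growth ends within the first several, so the cells spend nearly three days in spent, increasingly alkaline medium, burdened with an overexpressed outer-membrane protein. Some will leak or lyse, and mCherry is stable enough to accumulate once spilled. Would that be enough to matter? Release of roughly a percent of a well-expressed protein could give a clear band after concentration, and we can readily expect that much leakage or more here.

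Next, the spin and filter remove whole cells, but spilled protein and small membrane vesicles pass through. Trichloroacetic acid precipitates them along with anything truly secreted, and the antibody sees them all. Our controls contain no mCherry, so they would be blank however much they lysed. Even a band of the cleaved size would not settle things, since it could reflect proteolysis of spilled fusion.

So we can conclude that the fusion is expressed and mCherry-containing material reaches the medium, but we cannot conclude that Pet secreted it. Pet may well work, but this experiment would probably be positive either way. We should harvest roughly one to three hours after induction and compare culture-equivalent amounts of cells and supernatant, probing also for cytoplasmic RNA polymerase and periplasmic maltose-binding protein. Alongside, we should run the same fusion lacking its translocator barrel. Correctly processed cargo released in a barrel-dependent way, in a proportion well above those markers, would demonstrate secretion.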